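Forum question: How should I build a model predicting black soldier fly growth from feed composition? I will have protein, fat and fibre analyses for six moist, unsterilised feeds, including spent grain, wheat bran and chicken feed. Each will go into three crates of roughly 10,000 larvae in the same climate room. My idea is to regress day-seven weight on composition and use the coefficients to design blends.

Best answer: Add daily core, edge and room temperatures, starting on day zero, before you fit anything. Spent grain heats early, bran heats too, and chicken feed warms late. Cores can be over 20 °C apart on about the third day and nearly level on the seventh, so your coefficients could absorb temperature differences that you never saw.

Why does it happen? Metabolism by microbes and larvae is the probable heat source, although that explanation is untested. It is also unresolved whether the heat stunts larvae on spent grain. Fibre might hold heat in and separately resist digestion, and warmth may sometimes speed growth. Neither question changes what you should record, but the second means you cannot simply subtract a heat penalty.

Plot each crate's temperatures with daily sample weights. If feeds differ thermally no more than replicate crates, fit the model as intended. If they separate, describe it as predicting the joint result of a feed and the environment it produces in your crates, and do not use its coefficients as nutritional values.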